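Dear student,

Seeing almost no Fgf8 around a bead after four hours, you might decide that this growth factor cannot spread through embryonic tissue stripped of heparan sulphate. In fact it spreads strongly at first. The bead then runs down, possibly through quicker release or poorer stability, and the gradient fades.

You might also rule out heart damage in a sick mouse because its blood troponin is normal days after dosing. But this injury marker can peak well before illness, probably falling as leakage slows and clearance continues. Both mistakes take absence at the end to mean absence throughout.

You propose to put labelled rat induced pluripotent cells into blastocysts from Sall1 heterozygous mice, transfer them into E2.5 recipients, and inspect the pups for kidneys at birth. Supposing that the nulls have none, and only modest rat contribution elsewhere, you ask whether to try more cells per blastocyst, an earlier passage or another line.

All three options leave the whole pregnancy unwatched, so a rescue that came and went would still escape you. Here the entire embryo may be lost, where the other cases lose only a signal. In Osr1-null hosts, rat kidneys require about 30–40% tail chimerism, and such embryos reportedly fail to survive beyond E14.5. Injecting more cells might simply increase the deaths. For Sall1 this remains a suspicion, since it vacates only the nephron progenitors, and that narrower niche could also explain failure.

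Try collecting at E13.5 first, eleven days after transfer, ideally with Osr1 hosts alongside. Genotype every embryo and plot kidney number against tail chimerism from flow cytometry. Missing kidneys tell you little unless some nulls reach 30–40%. If kidneys appear, let them differentiate on filters in DMEM with 10% serum for five to seven days.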